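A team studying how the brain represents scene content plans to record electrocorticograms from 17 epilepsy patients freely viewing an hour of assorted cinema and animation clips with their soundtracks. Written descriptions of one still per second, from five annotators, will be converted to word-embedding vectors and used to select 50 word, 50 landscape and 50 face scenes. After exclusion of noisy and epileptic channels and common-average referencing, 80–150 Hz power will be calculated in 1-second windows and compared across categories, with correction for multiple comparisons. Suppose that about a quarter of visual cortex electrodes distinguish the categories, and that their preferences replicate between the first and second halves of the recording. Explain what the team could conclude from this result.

Power at 80–150 Hz broadly tracks local population firing, so a difference between categories means that cortex near an electrode responds differently to those scenes. Chance is a poor explanation, because the comparisons are corrected and the preferences recur in both halves. A quarter of electrodes is also plausible, since category-preferring regions are patchy and electrodes are placed for clinical reasons.

What drives the preferences is a separate question. Text, faces and landscapes differ in edges, colour and motion, and they attract different eye movements. Visual cortex is sensitive to all of these, and such differences would persist across both halves. This leaves the category difference intact, but a claim about abstract meaning would require showing that the labels explain responses beyond those features.

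The team could therefore conclude that high-gamma activity at a subset of visual cortex sites reliably distinguishes word, landscape and face scenes during natural viewing, with stable local preferences. Those sites carry information about scene category, although it need not be encoded as meaning independent of appearance.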